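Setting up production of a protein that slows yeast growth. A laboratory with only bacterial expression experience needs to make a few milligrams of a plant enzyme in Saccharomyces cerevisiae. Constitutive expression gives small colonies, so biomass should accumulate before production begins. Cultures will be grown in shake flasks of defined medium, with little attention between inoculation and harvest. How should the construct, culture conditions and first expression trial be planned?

I would use the GAL1 promoter with a glucose and galactose mixture. Glucose represses expression while biomass builds, and galactose induces it once the glucose is gone, so the flasks need no intervention.

1. Clone a yeast codon-optimised gene into a 2-micron URA3 vector such as pYES2, with a His tag. Remove any plastid transit peptide. Enzymes that normally enter the secretory pathway usually need a signal peptide, and membrane enzymes need a different purification.
2. Choose a ura3 strain that grows well on galactose, ideally a protease-deficient one such as BJ5464. Transform by the lithium acetate method and allow about three days for colonies. Keep plates and starters on 2% glucose without uracil.
3. Prepare 6.7 g/L yeast nitrogen base with ammonium sulfate, uracil dropout mix, 0.5% glucose and 2% filter-sterilised galactose. Buffer with 50 mM succinate at pH 5.5 to 6, since defined medium acidifies.
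4. Inoculate 50 mL in 250 mL baffled flasks at OD600 0.1 and shake at 220 rpm. Test three transformants and an empty vector at 30 °C and 22 °C, sampling at 24, 48 and 72 hours.
5. Break the cells with 0.5 mm glass beads in cold buffer with protease inhibitors, because lysozyme and routine bacterial sonication will not work well. Blot total and soluble fractions, and assay activity against the empty vector.
6. Scale up according to the soluble, active yield. Budget for several litres, as around 1 mg/L would be a reasonable first result.

If expression is weak, check that glucose has run out using test strips, and compare colony counts on selective and rich plates to detect plasmid loss. If the protein is insoluble, use the lower temperature or a centromeric vector.

Growing in 2% raffinose and adding 2% galactose at OD600 about 1 gives sharper timing for an unstable enzyme, at the cost of one extra visit. The ADH2 promoter also induces automatically, but is best kept for rich medium, as it can stay weak after glucose runs out in minimal medium. For defined medium with glucose alone, try SSA1 for a two-day batch or HXT7 for a one-day batch, since both rise as glucose is depleted. SSA1 also responds to stress, so check that early expression stays low with your enzyme.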